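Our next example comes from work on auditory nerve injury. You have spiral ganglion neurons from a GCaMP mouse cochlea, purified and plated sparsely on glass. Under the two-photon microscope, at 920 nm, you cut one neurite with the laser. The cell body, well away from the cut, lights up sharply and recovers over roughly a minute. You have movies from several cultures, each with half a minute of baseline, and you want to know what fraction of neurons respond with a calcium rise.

Now, a laser lesion and a minute of brightening may give some of you pause. In an excised cochlea they should, because the damaged epithelium can brighten for about that long with no indicator in it. The likely explanation, though it is unproven, is that ATP makes supporting cells shrink and changes how light passes through the tissue. There you would need to lesion indicator-negative littermates in the same way.

But look at what is on this coverslip. These are purified neurons, lying apart on glass. The epithelium that produces that glow was left behind during preparation, so you can read the GCaMP signal in the normal way.

Draw a region around each cell body and subtract the value of a nearby empty patch. Average the 30 seconds before the cut to get F₀, and plot (F − F₀)/F₀. Call a neuron a responder if its trace climbs more than three standard deviations above baseline and then falls. Divide responders by neurons cut, and report that fraction for each culture.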